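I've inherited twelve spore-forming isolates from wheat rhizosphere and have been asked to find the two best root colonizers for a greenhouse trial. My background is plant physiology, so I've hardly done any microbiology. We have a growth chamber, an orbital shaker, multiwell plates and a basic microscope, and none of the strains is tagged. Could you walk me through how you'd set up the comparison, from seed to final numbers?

I'd count bacteria recovered from sterile seedlings, which needs no tags.

1. Streak each isolate on tryptic soy agar and freeze stocks in 20% glycerol.
2. Treat seeds with 70% ethanol (one minute), then 2% hypochlorite (ten minutes). Rinse five times and germinate for three days.
3. Grow overnight broths, wash, and dilute to OD600 0.02 in half-strength MS.
4. Inoculate six seedlings per strain in separate wells, including uninoculated controls. Shake at 80 rpm for 48 hours at 22°C.
5. Dip roots gently twice in sterile saline, blot, weigh and grind in 1 mL.
6. Plate tenfold dilutions, incubate at 30°C and count plates with 30 to 300 colonies.
7. Compare log CFU per gram across three runs.

If an isolate's root coating visibly sloughs off during rinsing, its count may underrate it, so also compare how well the isolates spread from a colonized seedling to a sterile one.

Retest the top four in greenhouse soil, and get them identified to exclude the Bacillus cereus group.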